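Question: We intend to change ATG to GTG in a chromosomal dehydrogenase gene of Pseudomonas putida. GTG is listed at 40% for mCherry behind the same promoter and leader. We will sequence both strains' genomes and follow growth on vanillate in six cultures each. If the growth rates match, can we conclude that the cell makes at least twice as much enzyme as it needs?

Best answer: Many would fear a compensating mutation, but your genome sequencing should reveal one. The weaker link is that you infer an unmeasured quantity from a standard established on something else, which quietly credits your subject with the standard's properties. Palaeontologists risk this when they use shell layering, a test developed on lobsters, to tell fossil carcasses from moults. Prawn moults can keep their layers, possibly because less shell is resorbed, and so get counted as corpses.

Here mCherry is the lobster. If GTG gives your dehydrogenase 95% of normal expression, unchanged growth says almost nothing, and you would report spare capacity that you had never tested.

Start codons can differ severalfold in strength, and even GTG can shift twofold and change rank, from one E. coli gene to another behind the same leader. I would suspect that in Pseudomonas too, and measuring the enzyme in both strains would settle your case. Until then, conclude only that GTG is tolerated. To test for surplus, randomize all three bases of this gene's start, screen about 100 clones for enzyme activity, and rebuild several spanning the range. Confirm that one has half the parental protein or less, and then compare its growth.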